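A geneticist sizing long DNA repeats would naturally assume that a PCR containing thousands of genomes gives a reproducible trace. Yet peaks shift between reactions, possibly because few long molecules actually amplify. Running one product through the sizing instrument again merely reproduces that reaction's accidents.

An ecologist inferring plankton diets from RNA has a related difficulty. A summer turn to predation can appear with one reference database and vanish with another, probably because gaps in the reference pass for inactive genes. Resampling the reads cannot uncover this. In both cases, repetition starts downstream of the step that sways the answer.

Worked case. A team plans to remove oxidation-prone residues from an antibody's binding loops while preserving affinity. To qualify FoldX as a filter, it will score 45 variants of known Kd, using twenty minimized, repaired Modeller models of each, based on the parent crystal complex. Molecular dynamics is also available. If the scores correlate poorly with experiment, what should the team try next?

Here too the repeats all descend from one early step, whose influence their agreement cannot measure. Modeller occupies the position of the single reaction or database, and extra models resemble extra injections or resampled reads. The team could lose a cheap, useful filter by blaming it for defects in the structures. The database is the closer match, because a fresh PCR draws fresh errors, whereas a rerun builder keeps its biases. The program itself has to change.

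Any benchmark on modeled complexes evaluates builder and score jointly. Substituting Rosetta for Modeller can roughly double FoldX's correlation where minimization, repair and averaging leave it low, although the evidence is limited to one antibody and the cause is unproven. Before paying for dynamics, which may do no better, the team should build about twenty Rosetta models per variant and parent, holding template and minimization constant. It should apply FoldX and a few other fast scores to both ensembles, compare combinations by bootstrapping over variants, and verify the leader on held-out variants.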